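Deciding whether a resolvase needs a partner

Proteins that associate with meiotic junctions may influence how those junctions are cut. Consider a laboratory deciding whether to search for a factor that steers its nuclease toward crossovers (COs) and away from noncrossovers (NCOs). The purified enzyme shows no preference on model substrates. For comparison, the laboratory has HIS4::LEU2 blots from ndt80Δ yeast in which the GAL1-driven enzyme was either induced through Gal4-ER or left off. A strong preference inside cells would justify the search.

The decision requires a cellular ratio measured after new recombination has ceased. An ndt80Δ arrest permits continued double-strand breakage and hence a steady supply of NCOs. An induced nuclease is thought to cleave the immature precursors of these products as well as the accumulated junctions. Because the uninduced culture suffers no such diversion, subtracting it understates the enzyme's NCO yield. A true ratio near 1:1 can appear as almost exclusively COs, prompting a search for a partner that does not exist.

Eliminating Sgs1 from the outset is unsuitable, since it impairs formation of the CO-designated junctions under study. The remedy is to let these form and then end breakage.

1. Introduce REC104-FRB and the anchor-away alleles RPL13A-FKBP12, fpr1Δ and tor1-1.
2. Sporulate until Zip1 staining shows full synapsis in 80–85% of cells, usually at seven hours. Treat one portion with 1 µg/mL rapamycin and another with vehicle.
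3. Allow breaks to subside and products to plateau. This takes approximately one hour and should be established in a preliminary run.
4. Sample both portions, subdivide them for treatment with 4 µM β-estradiol or vehicle, and follow them to twelve hours.
5. Quantify junctions after psoralen crosslinking and XhoI digestion. Quantify products as percentages of lane signal after digestion with XhoI and NgoMIV.
6. For the doubly treated culture, compute R = ΔCO / ΔNCO, where each change runs from induction to the final sample.

R is interpretable only if junctions and both products remain constant with rapamycin alone, while NCOs continue rising in untreated cells. Drift calls for a check of Rec104 depletion and later induction. Two-dimensional gels should confirm that interhomolog double junctions predominate and are consumed, and induced Cdc5 should give CO bias.

An R well above one supports looking for a steering factor, although it does not prove that one exists. An R near one agrees with the purified enzyme and gives no reason for the search. Duplicate measurements at one hotspot cannot resolve modest preferences, so a small excess is a weak basis for such a project.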